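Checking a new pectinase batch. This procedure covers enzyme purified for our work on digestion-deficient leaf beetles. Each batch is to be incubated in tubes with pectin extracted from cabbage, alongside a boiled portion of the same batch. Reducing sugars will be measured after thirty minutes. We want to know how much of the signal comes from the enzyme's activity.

Inactive protein can benefit an animal that eats it. Boiled pectinase or albumin partly rescues survival in pectinase-null Phaedon cochleariae larvae, so feeding experiments that credit catalysis need both controls. This procedure measures sugar in a tube where nothing eats the protein, and fully inactivated enzyme is an ordinary negative control.

1. Boil one portion of the batch in a capped tube until fully inactivated, then cool it. Surviving activity would raise the blank.
2. Add equal volumes of active and boiled enzyme to separate replicate tubes of buffered pectin. Any sugar carried in with the preparation is then the same in both.
3. Incubate the tubes together, sampling at the start, midpoint and end. This shows whether the active reaction is linear and the blank stays flat.
4. Read the samples against galacturonic acid standards, so that absorbance can be converted to product.
5. Subtract the boiled blank, because it represents background signal. Divide by incubation time and enzyme mass, and report the result as the batch's specific activity.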